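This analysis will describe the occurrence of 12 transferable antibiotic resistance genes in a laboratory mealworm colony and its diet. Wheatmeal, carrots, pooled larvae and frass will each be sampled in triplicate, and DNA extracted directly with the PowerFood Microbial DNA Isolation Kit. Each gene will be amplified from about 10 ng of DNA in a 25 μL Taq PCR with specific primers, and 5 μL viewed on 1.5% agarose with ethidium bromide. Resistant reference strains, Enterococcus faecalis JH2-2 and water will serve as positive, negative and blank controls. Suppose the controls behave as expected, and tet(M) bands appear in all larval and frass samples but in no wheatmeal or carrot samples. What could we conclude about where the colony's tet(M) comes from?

The larval and frass bands would show that tet(M) is present in the colony, most likely in gut bacteria. Any statement about its origin, however, would rest on the blank diet lanes, so we need to consider how much tet(M) those could hide.

Much of the DNA extracted from wheatmeal and carrots will be plant DNA, and only a small part of the bacterial remainder would carry the gene. A single PCR read on an ethidium bromide gel needs roughly tens to thousands of target copies for a visible band, and 10 ng represents a tiny amount of food. The reference strain, with the gene in every genome, shows that the primers work but says little about detecting rare copies or about inhibitors in food extracts.

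This limitation does not affect the samples equally. Larvae eat far more food than we test, and a few ingested resistant bacteria could multiply in the gut and be shed in frass. A diet carrying tet(M) below our detection limit would therefore produce exactly the supposed pattern. So would a clean diet fed to a colony that acquired the gene from its founders, its housing or an earlier batch of feed. Triplicates cannot separate these explanations, because all three share the same detection limit.

We will therefore record the diet as "not detected by single-round PCR" and retest it by nested PCR or qPCR, with and without enrichment culture. Spiking each food with dilutions of the reference strain will establish the detection limit. If the diet proves positive, comparing its tet(M) sequences or isolates with those from larvae will help test the link, and sampling eggs and containers will address other routes.

From the supposed result alone, we could conclude that the larvae carry and shed tet(M), but its source would remain unknown, and the diet would still be a candidate.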